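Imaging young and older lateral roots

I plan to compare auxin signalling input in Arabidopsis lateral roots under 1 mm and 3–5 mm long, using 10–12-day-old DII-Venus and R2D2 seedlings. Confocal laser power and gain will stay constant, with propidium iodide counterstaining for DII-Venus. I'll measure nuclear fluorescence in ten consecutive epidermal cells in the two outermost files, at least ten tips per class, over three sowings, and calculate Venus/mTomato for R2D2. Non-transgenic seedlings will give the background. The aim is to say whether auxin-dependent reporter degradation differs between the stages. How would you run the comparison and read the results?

Both reporters lose Venus when auxin promotes recognition of the DII degron by TIR1/AFB co-receptors. DII-Venus brightness also depends on expression and imaging depth, whereas R2D2 supplies a non-degradable reference from the same type of promoter in each nucleus. R2D2 should therefore carry the main comparison.

Co-receptor abundance could differ between stages and alter degradation at a constant auxin concentration. That would matter for a claim about hormone levels, but the stated aim is auxin-dependent degradation, of which receptor availability is a genuine part. Even a large receptor difference would leave that conclusion intact.

A second consideration is that short laterals have smaller meristems, so ten cells might cover different developmental zones. Venus and Tomato mature and turn over differently, which can shift their ratio as cells stop dividing and elongate. This could matter if one class were sampled in the elongation zone, but should be modest among matched meristematic cells.

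In practice, start each series at the same landmark relative to the quiescent centre, distinguish epidermis from overlying root cap, and image both classes in the same sessions promptly after mounting. Acquire channels sequentially without saturation, keeping propidium iodide off R2D2 as planned. Draw R2D2 nuclear regions in the Tomato channel so that Venus-poor nuclei are retained, subtract background in each channel, and average the nuclear ratios for each tip.

The comparison is sound as planned. Lower Venus/mTomato in one class indicates greater auxin-dependent degradation, and thus higher signalling input, while a higher ratio indicates less. A matching DII-Venus change supports that reading. If the reporters disagree, favour R2D2, since unnormalised intensity is more sensitive to expression differences. Similar ratios mean no detectable difference, provided Venus is above background. Report the outcome as relative auxin signalling input in the epidermis.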